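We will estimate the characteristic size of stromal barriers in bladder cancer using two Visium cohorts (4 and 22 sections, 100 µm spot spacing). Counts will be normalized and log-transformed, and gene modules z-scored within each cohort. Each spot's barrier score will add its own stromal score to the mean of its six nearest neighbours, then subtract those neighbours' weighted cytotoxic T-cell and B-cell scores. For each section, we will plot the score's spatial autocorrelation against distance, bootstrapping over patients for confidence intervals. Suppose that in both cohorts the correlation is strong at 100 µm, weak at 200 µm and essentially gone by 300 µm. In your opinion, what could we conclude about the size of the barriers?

Let's start with what an autocorrelation range assumes. The method grew up on material like ore and soil samples, where each location is measured separately, so resemblance between locations reflects the ground itself. Our scores lack that property, because each is built from seven spots and nearby scores reuse the same measurements.

We can draw two of these hexagonal footprints and slide them apart. At 100 µm they share four spots, at 173 µm two, at 200 µm one, and from 265 µm onward none. Now we fill the tissue with independent noise. The stromal term, with weight one at the centre and one sixth on each neighbour, has a correlation of 0.33 at 100 µm and about 0.02 at 200 µm. An evenly averaged immune ring gives 0.33 and 0.17. Both are zero at 300 µm. So tissue with no spatial structure gives us the same decay and cutoff.

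Could biology still contribute? A correlation well above a third at 100 µm would suggest something extra, although transcripts spreading between spots could also supply it. Agreement between cohorts doesn't separate these explanations, since both share the grid and formula, and bootstrapping carries the overlap into every resample.

We therefore can't conclude that barriers are 100 to 300 µm across, because that range is most likely the footprint of our score. We should shuffle spots within each section, keeping each spot's module scores together, rebuild the barrier score, and compare our curve with that null. Then we should examine the unsmoothed stromal and immune scores separately. If nothing exceeds the null, we have resolved no characteristic size, though barriers thinner than the spot spacing could still exist. To measure their width, we would use collagen or fibroblast staining alongside CD8, or cell-resolution spatial data.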